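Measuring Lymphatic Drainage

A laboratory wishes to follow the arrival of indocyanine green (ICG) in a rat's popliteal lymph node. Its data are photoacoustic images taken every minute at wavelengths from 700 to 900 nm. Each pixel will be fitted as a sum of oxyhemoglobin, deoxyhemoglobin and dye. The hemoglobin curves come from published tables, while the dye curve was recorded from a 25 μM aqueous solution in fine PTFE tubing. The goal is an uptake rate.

Validate the dye curve against sulfate standards, and examine the tube's cross-section, before fitting any animal data. Aqueous ICG collects on PTFE, where it appears to aggregate. Because wall area per volume equals 4/diameter, fine tubing magnifies the effect. The tube then images as a ring, the maximum moves from 780 to around 800 nm, and the two bands become more alike in height. Normalizing to pulse energy cannot undo this, since the absorber itself has changed. A fit using that curve can misassign signal between dye and hemoglobin and distort the uptake rate.

Begin by preparing copper and nickel sulfate at the dye's peak absorbance. As a guide, 100 mM copper sulfate has an optical density of about 1 per centimeter at 810 nm. Measure all three solutions in cuvettes, then scan them together with a water blank in identical tubes under similar illumination.

View the images before placing regions. Adsorption is indicated when only the dye is hollow. When the salts are hollow too, suspect detector bandwidth or reconstruction. Outline each tube with its wall, since a central region misses bound dye, and subtract background to obtain the mean signal S(λ). With A denoting cuvette absorbance, calculate

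P(λ) = S(λ) × A_copper(λ) / S_copper(λ).

Nickel provides the independent test, because the formula forces copper to agree. If nickel reproduces its cuvette spectrum while ICG is ring-shaped and displaced, exclude that dye curve from the library.

For a replacement, try another tube material or a serum-like medium. Neither is guaranteed, so demand a filled disc and agreement with the same solution's cuvette spectrum. Albumin also brings the peak to about 800 nm, which means peak position alone cannot qualify a reference for dye in lymph. Nor should the old curve be slid back 20 nm, as that figure is supported only for narrow conditions. Once a reference passes, unmix the series and fit the node's dye signal over time.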